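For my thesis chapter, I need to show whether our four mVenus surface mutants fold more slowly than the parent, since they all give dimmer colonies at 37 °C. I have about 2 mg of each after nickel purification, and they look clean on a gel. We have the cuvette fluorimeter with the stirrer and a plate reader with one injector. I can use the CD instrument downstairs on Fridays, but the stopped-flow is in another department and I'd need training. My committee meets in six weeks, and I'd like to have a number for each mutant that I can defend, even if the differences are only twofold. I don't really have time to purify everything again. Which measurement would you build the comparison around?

I'd build it around refolding kinetics by manual dilution in the stirred fluorimeter. Folding takes seconds to minutes, so you shouldn't need stopped-flow.

Unfold 10 µM protein in 6 M guanidinium chloride, confirming complete unfolding by CD. Dilute 100-fold into pH 8 buffer with 1 mM DTT at 37 °C and record to a plateau. Normalise to native protein in matching residual guanidine.

Fit any slow tail separately, since it may be immature protein forming its chromophore. Measure each variant's maturation by unfolding at 95 °C with 5 mM dithionite, then diluting into aerated buffer. If the tail's rate matches, exclude it.

Report folding half-times relative to the parent, with confidence intervals from three separate days, alongside yields. Repeat at a fivefold lower concentration to check for aggregation, and drop to 25 °C if it interferes.

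If folding and maturation match the parent's, check soluble expression and intrinsic brightness next.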